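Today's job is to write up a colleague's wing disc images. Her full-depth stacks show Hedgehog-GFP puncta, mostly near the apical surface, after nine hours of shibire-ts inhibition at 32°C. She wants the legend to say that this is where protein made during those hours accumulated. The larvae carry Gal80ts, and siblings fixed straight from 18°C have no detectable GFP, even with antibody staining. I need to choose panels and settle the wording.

The unshifted siblings are blank, so there was no detectable tagged gradient when the block began. I would question her reading if expression had been running beforehand, since old protein or extra dose might then produce basal accumulation that says little about new protein. Here the signal arose during the block, and I can take it at face value. I will show an apical plane, a subapical plane and an XZ view, and keep her statement that newly made Hedgehog-GFP accumulated in puncta with an apical bias.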